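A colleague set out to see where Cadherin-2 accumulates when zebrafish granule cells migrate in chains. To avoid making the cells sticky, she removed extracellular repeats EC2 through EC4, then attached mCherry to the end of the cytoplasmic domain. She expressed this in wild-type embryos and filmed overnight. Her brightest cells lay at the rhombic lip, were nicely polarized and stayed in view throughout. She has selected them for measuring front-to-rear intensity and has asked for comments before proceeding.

The construct should be rebuilt before anything is measured. Avoiding full-length overexpression was sensible, since that can stop these neurons. However, a cadherin that cannot adhere but still has its tail resembles a dominant negative, which probably deprives the native protein of catenins. Such cells can keep their polarity without ever leaving the rhombic lip. Her best-looking cells may have stayed in view because they were arrested.

The essential repair is to make mCherry replace the tail. The finished protein should consist of the signal peptide, prodomain, EC1, EC5, the transmembrane segment, the few charged residues just inside the membrane, and mCherry. She need not fear losing all localization, as this form still associates sideways with full-length cadherin. A heat shock near the start of migration is the safest way to express it. Continuous expression would need its own check.

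She should then ask whether her brightest cells leave, form chains and hold the same speed and heading as unlabeled cells nearby. Siblings expressing an ectodomain-deleted dominant negative will show what disruption looks like. Her present construct is worth including, since its harm is inferred and the supporting evidence is limited. She also needs to show that the new protein colocalizes and co-immunoprecipitates with full-length Cadherin-2 bearing another tag.

For the measurements, a membrane counterstain will let her tell surface clusters from Golgi and vesicles. She should express the signal in each cell's front, middle and rear thirds as fractions of its total, treating pauses and elongation separately. Any claim that clusters move requires a photoconvertible version, with a small converted patch followed over a full step of roughly 45–60 minutes.

The result will approximate the native pattern, for which a knock-in is the better quantitative tool. The new construct cannot serve for rescue, in Cadherin-2-null cells or as a direct probe of tail regulation.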